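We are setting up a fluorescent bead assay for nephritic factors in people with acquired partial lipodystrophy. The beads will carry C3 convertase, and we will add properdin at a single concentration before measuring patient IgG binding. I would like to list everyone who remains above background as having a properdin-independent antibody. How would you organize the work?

First, test several bead-positive sera for convertase stabilization in hemolytic assays with and without the properdin inhibitor Salp20, using separate healthy donor cutoffs. You need both conditions, because unblocked serum conceals properdin-inhibited activity.

In kidney patients, most sera active only under blockade remain ELISA-positive at 2 µg/mL properdin, having lost only some binding. Your beads and patients could behave similarly or quite differently.

Should any serum stabilize only with Salp20, stop assigning subtypes from fluorescence. For now, list bead positives as binders, and reserve "independent" for sera that stabilize under both conditions.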